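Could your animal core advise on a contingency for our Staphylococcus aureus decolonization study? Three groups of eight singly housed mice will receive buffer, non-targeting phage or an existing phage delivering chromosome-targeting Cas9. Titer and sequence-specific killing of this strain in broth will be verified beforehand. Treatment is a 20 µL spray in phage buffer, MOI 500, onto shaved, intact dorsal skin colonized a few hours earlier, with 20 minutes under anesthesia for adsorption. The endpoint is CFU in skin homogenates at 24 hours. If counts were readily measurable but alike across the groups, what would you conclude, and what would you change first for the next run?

Killing by Cas9 requires the bacterium to do much of the work. After the phage injects its DNA, the cell must transcribe the guide and make the nuclease. Broth verifies that sequence in warm, wet, well-fed cells. On intact mouse skin, a 20 µL spray spreads into a thin film that may dry within minutes, over bacteria that have already spent hours with little water or food. The phage could pass every preliminary test, and even adsorb, while the cells remain too inactive to express its cargo.

Other explanations fit less well. An MOI of 500 makes simple shortage unlikely, although drying would stop diffusion and reduce the number of particles that reach a cell. A few hours allows little time for mature biofilm, and rare resistant mutants would need substantial growth to erase a large kill by 24 hours. Single housing excludes exchange between cage mates, and anesthesia prevents grooming during adsorption, though it does nothing to keep the site wet. Readily measurable counts rule out failed colonization, while killing after homogenization would tend to create a difference between groups.

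I would conclude that this formulation gave no detectable net reduction on skin at 24 hours, which would leave open whether the construct can work there. Drying, with poor delivery or expression as a result, would be my leading explanation, although equal counts alone cannot prove it.

For the next run, change the vehicle first. Apply the same dose in a phage-compatible hydrogel that keeps the site moist for several hours, and use it in all three groups, because moisture itself can alter staphylococcal counts.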